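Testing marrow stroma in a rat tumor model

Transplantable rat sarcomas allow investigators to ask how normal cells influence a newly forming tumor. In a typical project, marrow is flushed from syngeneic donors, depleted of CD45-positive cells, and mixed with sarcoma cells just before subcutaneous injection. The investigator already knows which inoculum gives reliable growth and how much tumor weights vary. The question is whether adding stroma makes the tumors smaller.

A larger dose of fresh marrow stroma can produce less tumor suppression. In mouse melanoma, inhibition can be clear at one stromal cell per ten tumor cells, marginal at parity, and undetectable at two to one. A design that begins at parity and moves upward may therefore miss the active range entirely.

Fix the tumor inoculum and take one tenth of that number as the principal stromal dose. Compare ratios of 0, 0.1, 1, and 2, adding 0.03 if possible. About twelve animals per group and weighing at two weeks are starting points, to be adjusted to the sarcoma's variability and growth. Include an equal number of CD45-positive cells as a specificity control, and repeat the best ratio independently. If a high ratio has already failed, reduce the stroma to 0.1 before altering anything else.

The evidence is narrow, and laboratories disagree, so investigators must use this titration to check whether rats behave similarly. A negative result covers only the doses examined, and co-injection does not predict effects on established tumors.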